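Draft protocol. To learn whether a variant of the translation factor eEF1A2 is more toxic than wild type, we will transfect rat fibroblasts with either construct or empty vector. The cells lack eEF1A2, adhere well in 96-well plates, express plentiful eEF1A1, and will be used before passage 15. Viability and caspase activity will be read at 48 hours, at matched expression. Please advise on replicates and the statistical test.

Comments. The analysis depends on something in your description of the host: the function you are adding is already supplied by a sister gene. Wherever that is so, the normal protein may become toxic, possibly because the two together provide too much activity. Replication cannot remove a bias of that kind.

If eEF1A1 makes added wild-type eEF1A2 harmful, the variant's excess toxicity will be underestimated, and more wells will only make a false negative more convincing. Whether this pair behaves so needs testing.

Because a paralog can conceal a toxic gain of function, build the replicates around six conditions:

1. Cross vector, wild type and variant with control and eEF1A1 siRNA, giving the siRNA 24 hours earlier.
2. Pilot the knockdown. Translation requires eEF1A, so only partial depletion may leave vector cells healthy.
3. Repeat all six in independent experiments, blotting for depletion and matched expression each time.
4. Divide each readout by the vector value for the same siRNA.
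5. Test the construct-by-siRNA interaction, looking for toxicity that survives knockdown only with the variant.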